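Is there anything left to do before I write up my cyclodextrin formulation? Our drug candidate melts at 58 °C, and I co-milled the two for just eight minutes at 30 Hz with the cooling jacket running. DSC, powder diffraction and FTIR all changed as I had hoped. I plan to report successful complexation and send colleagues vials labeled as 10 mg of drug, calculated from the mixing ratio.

Yes, confirm the drug content before reporting or shipping anything. Short, jacketed runs can still destroy a sizable share of a labile drug through local heating and shear, while leaving convincing traces. How often this happens is poorly established.

Extract a few aliquots alongside an unmilled control and quantify the parent compound by HPLC. Fill each vial with 10 mg divided by the intact drug fraction. If content is low, exclude incomplete extraction and sticking to the jar. For a substantial loss, try spray-drying and freeze-drying, and keep whichever preserves more drug.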